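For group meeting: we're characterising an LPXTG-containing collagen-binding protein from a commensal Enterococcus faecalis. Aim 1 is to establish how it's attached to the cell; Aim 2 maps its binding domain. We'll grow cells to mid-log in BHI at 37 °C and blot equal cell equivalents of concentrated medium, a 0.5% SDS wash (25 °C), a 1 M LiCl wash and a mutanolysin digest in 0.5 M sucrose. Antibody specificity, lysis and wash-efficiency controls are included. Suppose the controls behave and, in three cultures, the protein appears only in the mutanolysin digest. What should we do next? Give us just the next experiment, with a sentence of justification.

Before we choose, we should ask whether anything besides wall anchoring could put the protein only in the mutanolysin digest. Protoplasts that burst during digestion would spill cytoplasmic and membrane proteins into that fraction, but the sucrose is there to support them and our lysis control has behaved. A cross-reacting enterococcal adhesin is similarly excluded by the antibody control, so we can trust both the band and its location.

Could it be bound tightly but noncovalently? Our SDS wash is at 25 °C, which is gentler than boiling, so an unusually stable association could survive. Does anything else in our results exclude that? LiCl disrupts only some interactions, and the wash controls show only that other proteins can be extracted. Mutanolysin dismantles the wall, so it would free a tightly bound or trapped protein along with a covalently linked one. The whole pattern could therefore arise without any sortase acting, and we would risk overclaiming if we reported more than tight wall association. We need cells in which sortase attachment cannot happen, and deleting srtA alone could leave a pilus sortase active.

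Our next experiment is to repeat the fractionation on an LPXTG-motif mutant alongside wild type. A shift into the medium or washes would support motif-dependent anchoring, whereas an unchanged pattern would leave Aim 1 needing chemical evidence of the linkage.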